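How many things can one substitution break? In the kinase Fes, one domain both grips partners and switches on catalysis by contact. Mutate its gripping pocket and activity disappears, but possibly because the activating surface is disturbed too. When functions share a structure, the one you aimed at gets credit for all the damage.

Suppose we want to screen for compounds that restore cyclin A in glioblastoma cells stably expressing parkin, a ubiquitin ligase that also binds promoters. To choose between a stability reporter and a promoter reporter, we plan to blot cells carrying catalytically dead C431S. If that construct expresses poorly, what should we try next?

You might offer C431A, but that again trusts one alteration to remove one function. Our pocket is the cysteine, and our second casualty is transcriptional repression. C431S impairs repression of cyclin mRNAs, and the untested C431A probably would too. We would read recovery as evidence of degradation and build the wrong screen.

So keep the cysteine, and move parkin away from DNA with an N-terminal nuclear export signal. Confirm nuclear depletion, match wild-type expression to the fusion, and measure mRNA and protein. Expect both cyclin A and B transcripts to recover. Cyclin B protein should still fall, showing an active fusion, while cyclin A protein returns, which favours the promoter reporter.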